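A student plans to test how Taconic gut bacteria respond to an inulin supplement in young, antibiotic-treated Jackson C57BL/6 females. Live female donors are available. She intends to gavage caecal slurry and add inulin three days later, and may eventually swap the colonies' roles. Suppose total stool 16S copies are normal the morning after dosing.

**1. Will the inulin meet a donor-like community?**

No. Load recovers within a day, but these recipients' stool takes about a week after gavage to resemble the donors'.

**2. Would success justify the reverse swap?**

No. Gavage can fail entirely one way, and co-housing is no assured rescue. She should pilot each direction for four weeks, comparing 16S variants with both untreated colonies.

**3. How can she keep her date?**

She should house each recipient continuously with an untreated, age-matched Taconic female, which yields donor-like stool in one day. Otherwise, she must wait at least a week and confirm composition.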